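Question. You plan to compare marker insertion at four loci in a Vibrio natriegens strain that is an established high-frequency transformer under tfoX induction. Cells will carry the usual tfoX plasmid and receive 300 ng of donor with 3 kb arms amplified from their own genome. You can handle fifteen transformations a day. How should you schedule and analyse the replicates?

Model answer. Sequence mismatch might seem likely to penalise some loci, but every arm comes from the recipient itself.

Competence is being driven through a single input, and a system deprived of a second influence can hide what it would otherwise do. A protein variant, for example, can seem stable in dilute buffer yet prove fragile amid cell-like crowding. In weakly transforming Vibrio, the missing influence is probably sometimes the regulator QstR, so co-expressing it deserves a trial before nuclease deletion.

That requires a bottleneck to relieve, however. This strain already transforms strongly with tfoX, and such strains gain little from extra QstR.

Keep the usual plasmid. Run all four donors and a no-DNA control from one culture, and repeat with fresh cultures on at least three days. Divide resistant colonies by viable cells, and compare log frequencies with day as a block.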